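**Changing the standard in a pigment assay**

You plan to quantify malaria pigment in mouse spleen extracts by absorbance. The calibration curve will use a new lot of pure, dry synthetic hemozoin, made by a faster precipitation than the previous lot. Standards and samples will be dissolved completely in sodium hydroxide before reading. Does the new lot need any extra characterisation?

The synthesis route matters when cells meet intact crystals. Nanocrystals from fast precipitation stimulate a mouse macrophage line more, weight for weight, than parasite-sized synthetic ones, while natural pigment can outperform unsized acid precipitates. Cell work therefore calls for controlled synthesis, sizing and a heme-matched natural reference.

Your standards are fully dissolved, so no crystals remain and absorbance depends on heme concentration. Skip the size check. Weigh the new lot, dissolve and dilute it in the same alkali as the samples, and build the curve as usual.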